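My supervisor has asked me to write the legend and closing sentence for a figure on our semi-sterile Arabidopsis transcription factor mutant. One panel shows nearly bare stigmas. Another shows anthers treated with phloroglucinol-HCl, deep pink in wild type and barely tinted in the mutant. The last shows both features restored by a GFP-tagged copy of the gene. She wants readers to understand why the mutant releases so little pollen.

Writing "reduced lignin likely prevents opening" would assert something none of these panels shows. Phloroglucinol chiefly sees coniferaldehyde residues, so these anthers could be lignified, fully open and full of dead pollen. The tagged gene could be rescuing two unrelated defects.

I need panels showing opening and contents, from at least three plants of each genotype. Toluidine blue sections across stages 11 to 13 will tell me whether the septum parts at 12 and the stomium at 13, and whether grains dwindle along the way. Intact anthers in Alexander stain will show purple grains where cytoplasm remains and flattened green walls where pollen has aborted.

I will also compare autofluorescence in cleared endothecium, with 405 nm excitation, 420–530 nm detection and matching confocal settings. Only a loss there too would support saying "reduced lignin".

If opening fails or lags with pollen inside, I will write "impaired dehiscence". If it is normal and the grains have collapsed, I will write "pollen abortion" and describe the color separately. Today's draft will leave the cause unresolved.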